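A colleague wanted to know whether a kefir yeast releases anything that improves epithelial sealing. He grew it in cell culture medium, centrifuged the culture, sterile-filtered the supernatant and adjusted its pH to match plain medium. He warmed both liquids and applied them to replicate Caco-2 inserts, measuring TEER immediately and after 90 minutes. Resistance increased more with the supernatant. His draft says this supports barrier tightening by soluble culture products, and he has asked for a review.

His readout suits his experiment. The concern with yeast and TEER arises when living cells are added to the monolayer. Resistance then tends to increase for about six hours whether the species is harmless or damaging, possibly because the cells gather on the surface. Junctions can open unnoticed during that period, which makes tracer flux necessary. Here, centrifugation and filtration took the yeast out before anything touched the epithelium, so he can complete the usual analysis.

1. He should confirm from his records that every monolayer met the laboratory's resistance criterion before treatment.

2. He should subtract the blank insert's resistance from each reading and multiply by membrane area to obtain Ω·cm².

3. For each insert, he should calculate 100 × TEER at 90 minutes / TEER immediately after addition. This allows for monolayers starting at different values.

4. He should compare those percentages with the medium controls. Exchanging liquid can itself shift resistance, so the difference between groups is the effect of interest. His matching of pH and temperature already deals with two common sources of error.

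5. He should report that difference with its uncertainty, treating independently prepared supernatants tested on separate platings as biological replicates. Inserts sharing a preparation show only technical variation.

6. He should state the filtration step in the figure legend so that readers know what the monolayers received.

Provided the difference is reproducible, his sentence can stand, and he does not need a dye assay to justify it. The conclusion applies to this conditioned medium over 90 minutes. Identifying the active substance, or learning what the living yeast does on contact, would be a separate experiment.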